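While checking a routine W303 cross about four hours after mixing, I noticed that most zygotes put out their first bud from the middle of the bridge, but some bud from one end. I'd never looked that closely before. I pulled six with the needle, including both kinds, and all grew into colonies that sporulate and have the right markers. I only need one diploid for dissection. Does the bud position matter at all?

No, it doesn't matter for your cross. Normal zygotes often put out their first bud from the bridge, near the fused nucleus, but budding from an end is also common, and both give ordinary diploids. Sporulation and the right markers show that yours are fine.

Take whichever colony grows and sporulates well, streak it for singles, and freeze some in 15% glycerol. If you have a choice, use a good sized one that grows on YP glycerol, since petites won't sporulate. Dissect once you see plenty of four-spored asci, usually after three to five days on potassium acetate at 25 to 30 °C.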